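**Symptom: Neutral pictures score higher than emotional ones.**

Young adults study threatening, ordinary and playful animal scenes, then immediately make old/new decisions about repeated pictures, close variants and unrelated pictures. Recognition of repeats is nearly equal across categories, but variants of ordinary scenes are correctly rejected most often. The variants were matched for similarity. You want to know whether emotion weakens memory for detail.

Counting rejected variants (lures) as successes is customary, but it credits both noticing a change and never retrieving the original. Similarity matching and old/new confidence ratings cannot separate these.

**Fix:** Retest with fresh participants and standardized instructions: "old" means identical, "similar" means resembling a studied picture, and "new" means completely new. Include unrelated pictures (foils) in every category.

For each person and category, compute P(similar | lure) − P(similar | foil), and compare categories by repeated-measures analysis. Score recognition separately as P(old | repeat) − P(old | foil). Report P(new | lure) − P(new | repeat) only for comparison with earlier work. It can favor neutral scenes even when the similar-based score favors emotional ones.

**Check:** If a category's lures draw fewer "similar" answers, find where the answers went. Extra "new" answers suggest retrieval failure, whereas extra "old" answers suggest confusion with the original. Frequent "similar" answers to repeats suggest uncertainty.

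**Before reporting:** Obtain independent arousal ratings for all pictures, since threatening scenes may differ in arousal as well as valence.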